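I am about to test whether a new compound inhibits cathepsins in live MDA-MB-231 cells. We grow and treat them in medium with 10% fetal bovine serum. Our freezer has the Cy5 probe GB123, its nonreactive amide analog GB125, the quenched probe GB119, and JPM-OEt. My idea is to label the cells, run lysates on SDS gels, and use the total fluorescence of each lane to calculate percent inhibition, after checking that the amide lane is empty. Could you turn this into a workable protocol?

Expect your amide lane to contain a strong band near 66 kDa, and expect the same band with GB123. Both probes label serum albumin independently of the warhead, and that signal survives SDS-PAGE. It does not by itself mean that your reagents are contaminated or swapped. It does mean that lane totals would make your compound look weaker than it is, because albumin stays fluorescent when the cathepsins are blocked.

1. Pretreat replicate wells for one hour with your compound, 50 µM JPM-OEt or 0.1% DMSO, keeping the solvent matched.
2. Add 1 µM GB123 or GB125 for four hours as a starting condition, and include wells without probe. You need both controls, since the inhibitor tests dependence on protease activity and the amide tests dependence on the warhead.
3. Wash, lyse, load equal protein, and scan the entire gel without saturation.
4. Check the pattern. Wells without probe should be essentially blank. GB123 should show albumin plus cathepsins B and L at roughly 24–35 kDa. JPM-OEt should remove most of the cathepsin signal and leave albumin, and GB125 should show albumin without cathepsins.
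5. Accept only bands that JPM-OEt suppresses and GB125 fails to label. If the amide labels anything of cathepsin size, investigate first.
6. Measure each accepted band separately, subtract local background, and correct for loading. Percent inhibition is 100 × (1 − treated band intensity / DMSO band intensity). Measure albumin separately, as no standard ratio exists for subtracting it.
7. If the background is troublesome, try GB119. Its albumin signal is weak, apparently because the quencher stays attached, but it mainly reports cathepsin L and may miss B.

The evidence for this pattern is qualitative and limited to one probe family, and the band may be weaker with little albumin carryover. A reasonable, though unvalidated, check of its origin is to run probe incubated in complete medium without cells.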